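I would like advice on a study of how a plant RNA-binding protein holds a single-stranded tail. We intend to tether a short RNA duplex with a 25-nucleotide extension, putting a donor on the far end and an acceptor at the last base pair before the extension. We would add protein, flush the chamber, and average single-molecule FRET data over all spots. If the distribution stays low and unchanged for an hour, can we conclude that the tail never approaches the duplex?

FRET reports a tail's approach to one particular dye, and pooling buries brief approaches. With human POT1 on four telomeric DNA repeats, the histogram looks motionless although most molecules fluctuate, and the largest upward swings are about twice as big with the acceptor 4.5 base pairs into the duplex as at the junction. Should your complex share this behavior, your plan would miss the very approaches you care about.

First, go through a few hundred single traces after flushing. Begin with 100 ms frames and look for mirror-image changes in the two dyes.

Next, test any fluctuations against protein-free RNA, a protein titration, and a 30-minute chase with ten-fold excess unlabeled RNA. Accept them as motion of the complex if concentration makes no difference and the bound signal holds.

Then try an acceptor four to five base pairs inward, treating it as a first guess for RNA. Measure its bound baseline afresh and repeat the controls. Swap dyes or measure anisotropy before translating swings into distances.

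If both constructs stay quiet, report no detectable motion for those labels and that frame time. Otherwise, continue with the one showing larger swings.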